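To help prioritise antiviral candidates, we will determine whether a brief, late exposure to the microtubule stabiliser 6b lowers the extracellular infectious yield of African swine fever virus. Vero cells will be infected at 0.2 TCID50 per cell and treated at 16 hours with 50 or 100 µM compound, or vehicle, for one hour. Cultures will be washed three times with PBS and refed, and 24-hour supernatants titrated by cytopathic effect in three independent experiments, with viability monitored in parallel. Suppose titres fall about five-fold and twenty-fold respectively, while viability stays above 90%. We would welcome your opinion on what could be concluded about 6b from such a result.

I start with where 6b goes after its hour is up. Some may remain in cells or on plastic, leach into the fresh medium and inhibit the titration. But even 1% carryover gives only 1 µM, and dilution towards the endpoint would probably cut that by hundreds or thousands. That is unlikely to explain twenty-fold. Retention inside cells could prolong the action, but that is part of the pulse's effect.

Then I consider the PBS. It removes previously released virus equally from both arms, but might preferentially dislodge infected cells whose microtubules have been disturbed. Only roughly 15% of cells are initially infected, so bulk viability could hide some loss. Still, one hour's treatment would have to cost about 80–95% of the producing cells beyond any loss with vehicle. That seems unlikely, and a p72 stain after washing would check it.

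The titration itself sees only infectious virus, so normal numbers of defective particles would look like reduced release. That could account for much of the fall, but either outcome lowers extracellular infectious yield, which is the question being asked.

I would conclude that a one-hour exposure at 16 hours lowers infectious virus accumulating over the following seven hours in Vero cultures, dose-dependently and without gross toxicity. That supports advancing 6b, although 50–100 µM is modest potency. It does not identify an egress block or prove a microtubule mechanism. Cell-associated titres and supernatant genome counts would help locate the effect, and porcine macrophages would test its relevance.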